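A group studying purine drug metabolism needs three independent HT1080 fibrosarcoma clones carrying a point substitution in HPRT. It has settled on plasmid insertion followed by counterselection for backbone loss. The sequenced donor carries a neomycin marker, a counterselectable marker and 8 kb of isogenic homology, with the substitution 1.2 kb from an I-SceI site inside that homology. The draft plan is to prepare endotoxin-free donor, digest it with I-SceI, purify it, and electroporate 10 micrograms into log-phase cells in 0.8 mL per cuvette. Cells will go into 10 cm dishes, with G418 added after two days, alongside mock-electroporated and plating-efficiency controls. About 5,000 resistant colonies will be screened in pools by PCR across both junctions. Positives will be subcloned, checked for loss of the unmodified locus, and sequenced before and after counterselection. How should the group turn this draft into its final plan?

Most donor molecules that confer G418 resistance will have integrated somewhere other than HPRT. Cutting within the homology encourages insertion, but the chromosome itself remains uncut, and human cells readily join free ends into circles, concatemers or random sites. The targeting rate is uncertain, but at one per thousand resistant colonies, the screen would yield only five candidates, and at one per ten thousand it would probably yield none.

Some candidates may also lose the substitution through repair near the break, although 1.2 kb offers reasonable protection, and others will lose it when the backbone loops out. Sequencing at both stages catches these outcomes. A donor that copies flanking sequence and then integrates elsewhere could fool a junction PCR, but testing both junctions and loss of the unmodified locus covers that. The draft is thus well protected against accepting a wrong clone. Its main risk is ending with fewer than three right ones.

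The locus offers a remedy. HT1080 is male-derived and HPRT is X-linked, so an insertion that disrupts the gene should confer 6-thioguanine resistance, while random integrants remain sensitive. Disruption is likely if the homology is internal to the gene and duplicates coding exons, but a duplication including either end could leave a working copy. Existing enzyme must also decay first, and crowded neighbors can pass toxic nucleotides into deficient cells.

Enrichment can only recover insertions that have occurred, however, so does the delivery step produce enough of them? The donor needs a break once it is in the nucleus, yet the draft exposes its ends for the whole journey. Reasoning cannot say whether that matters, and linearization often helps elsewhere. Experimental results, though limited, suggest that in electroporated fibrosarcoma cells pre-cut donor tends to give about a third as many resistant colonies and may give no targeted clones, while cutting inside the cell yields around one per thousand resistant colonies. Degradation of linear DNA is a possible but unproven cause.

The group should drop the digest and deliver 10 micrograms of circular donor with about 13 micrograms of a plasmid expressing nuclear I-SceI. A small pilot beside pre-cut donor, with total DNA matched, will reveal any gap in colonies per viable cell and set the scale. Thioguanine can be added if the donor map predicts disruption, and screening should continue until separate cuvettes supply three verified clones.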